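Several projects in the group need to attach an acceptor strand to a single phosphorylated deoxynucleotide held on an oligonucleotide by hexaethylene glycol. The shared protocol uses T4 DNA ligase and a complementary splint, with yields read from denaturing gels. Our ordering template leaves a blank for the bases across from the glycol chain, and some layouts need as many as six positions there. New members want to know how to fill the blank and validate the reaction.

1. Enter two thymidines whenever the layout allows. The glycol tether has to bridge whatever you put in the blank, so extra length is tolerated only if it can loop out.

2. Where six positions are required, fill them all with thymidine. An adenine run looks like the orderly choice, yet its stacking appears to prop the ends apart. Expect it to cut the yield by tens of times. A 20-hour incubation can bring six thymidines close to completion, but will leave most substrate unjoined with six adenines.

3. Check any other length against the tether. Its usual span is 0.79 of its extended phosphate-to-phosphate distance, or about 19 Å from 24.5 Å. A stack of n bases covers √[(3.3m)² + (20 sin(17.3° × m))²] Å, with m = n + 1. That is 18.6 Å for two and about 29 Å for six. Even thymidines have limits, so expect little product with eight.

4. Mix phosphorylated substrate at 3.3 µM with 1.25 equivalents each of acceptor and splint, then add ligase to 4 µM so that each enzyme need act only once. Incubate at 20°C. Cap ATP at 33 µM, because richer buffers stall the reaction at the adenylate.

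5. Take samples over time and quantify starting material, product and the adenylate band roughly one nucleotide above the starting material. Persistent starting material suggests a spacer problem. Persistent adenylate means you should lower ATP, inspect pairing or extend the reaction.

6. Confirm selectivity with a mismatched splint, which normally lowers product about a hundredfold. Tethered dT opposite G is an exception.

7. Repeat the calibration for every tethered base, since dC and dG can be captured much faster than dA and dT.

8. Compare neighboring lengths on any new construct. This guidance derives from a single ligase, tether and short junction, and the looping has been inferred but not seen.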